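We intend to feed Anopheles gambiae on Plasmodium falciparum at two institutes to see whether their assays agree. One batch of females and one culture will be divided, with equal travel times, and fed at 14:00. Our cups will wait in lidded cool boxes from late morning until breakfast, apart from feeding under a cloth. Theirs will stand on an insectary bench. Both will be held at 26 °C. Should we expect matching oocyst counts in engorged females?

Transport stress would be most people's concern, but both halves travel for equally long, so it gives no obvious advantage to either.

The less visible difference is how the animals are kept on either side of the exposure. Two sites can match the material, the hour and the dose taken up, and still disagree if a holding condition influences what happens to that dose. Such conditions seldom get written down, so the disagreement is blamed on skill or equipment.

Your boxes and cloth exclude light, while their bench gets the room's normal cycle. I would tentatively expect more infected females, and more oocysts, at your institute. You might then decide that their feeders or dissections were at fault.

That direction comes from An. coluzzii, in which darkness from a few hours before feeding until the next morning raises prevalence and intensity despite the same feeding hour and similar meals. The evidence is from one colony and one parasite strain, with no known mechanism, so it needs verifying in An. gambiae and I can't give you a size.

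Agree on one lighting schedule: three hours dark before the meal, foil during it, about 18 hours in identical opaque containers, then 12:12. Log temperature and humidity inside. To learn whether light matters in your colony, also compare dark and lit cups within one incubator, sharing cohort and culture, across several feeds.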